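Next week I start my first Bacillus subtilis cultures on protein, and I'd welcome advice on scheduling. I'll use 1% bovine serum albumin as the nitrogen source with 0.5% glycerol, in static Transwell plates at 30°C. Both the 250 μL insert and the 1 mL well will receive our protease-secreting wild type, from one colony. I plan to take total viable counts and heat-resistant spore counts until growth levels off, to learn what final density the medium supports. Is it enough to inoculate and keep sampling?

It is. Placement becomes a concern on albumin when many of the connected cells make no protease, since a large majority of those can stall the producers too. The outcome in mixtures isn't consistent across labs, so test it directly if you add a mutant someday. You have the same secreting strain on both sides, which makes your non-producer share zero and leaves nothing to rebalance.

Do expect a slow beginning. Pure producers on albumin and glycerol lag, and may form spores early, but they recover. A flat first stretch is no reason to discard the plates or add another nitrogen source, which would change what you are measuring.

Set up at least three replicates and a sterile blank, with spare wells so that sampling doesn't drain the cultures. Keep the plates humid. Count at inoculation and every day or two afterward, reserving at least nine days of incubator space.

Go ahead as planned, wait out the lag, and take your final density once the counts have risen and then held steady over several samples.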